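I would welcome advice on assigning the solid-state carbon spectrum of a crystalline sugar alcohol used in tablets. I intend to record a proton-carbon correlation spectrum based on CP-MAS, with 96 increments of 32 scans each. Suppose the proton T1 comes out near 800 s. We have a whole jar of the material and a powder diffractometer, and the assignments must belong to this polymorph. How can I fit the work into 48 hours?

Most people would first cut the recycle delay, but going far below 1.3 times T1 lowers sensitivity per hour. At that optimum, your 3,072 scans need about 37 days.

Try changing T1 itself. Dry ball-milling with CuCl2 can shorten it roughly a thousandfold in an aromatic amide solid solution, with no recrystallization. The evidence is thin, and that solid has a form favoured by grinding and a pyridine nitrogen that may help by binding copper. Your material could gain less or switch polymorph.

Mill two spare portions without solvent at 30 Hz for 30 minutes, one plain and one with 1.6 mol% anhydrous CuCl2. Measure each T1, with long delays to uncover slow components, and compare diffraction patterns and linewidths with powder from the jar. You need a T1 below about 40 s.

Changed patterns or new peaks call for gentler milling. If both portions stay slow, try another loading or book more time. If either is fast enough with its form and resolution preserved, run it at 1.3 times its T1, choosing the uncontaminated portion when both pass.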